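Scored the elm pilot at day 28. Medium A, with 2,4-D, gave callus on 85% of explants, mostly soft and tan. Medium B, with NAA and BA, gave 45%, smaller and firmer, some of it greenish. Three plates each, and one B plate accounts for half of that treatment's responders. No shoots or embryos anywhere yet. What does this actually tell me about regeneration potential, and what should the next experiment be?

It tells you that both media make callus, but very little yet about regeneration. I'd bet modestly on B, because firm, greenish callus is more often shoot-forming than soft, tan callus. However, with half of B's responders on one plate, that lead is fragile. Check whether that plate had a different donor, leaf age or explant orientation. Having no shoots or embryos at day 28 on induction medium is normal.

The next experiment should test regeneration directly, using the callus you already have.

1. Divide callus from each medium among three treatments: hormone-free medium, 1 mg/L BA, and 0.02 to 0.1 mg/L thidiazuron (TDZ). The first lets any embryos induced by 2,4-D develop, while the others test for shoots. Keep your basal medium unchanged.
2. Spread each source plate across all three treatments and record where every piece came from, so the good B plate can't masquerade as a treatment effect. Keep pieces at least 5 mm across.
3. Start fresh explants directly on the BA and TDZ media too, since elm leaves can form shoots with little intervening callus. Use young leaves, ideally from in vitro shoots, with at least five plates per treatment and donors balanced across them.
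4. Grow at about 24°C under a 16-hour day, transferring every three weeks.
5. At four and eight weeks, score the share of explants with shoots or embryos, and shoots per explant. Treat the plate as your replicate, and check under a dissecting microscope, because green colour alone doesn't establish that you have buds.

Choose the route that gives the most rootable shoots per starting explant. If TDZ produces stunted buds, move them to about 0.2 mg/L BA to elongate. If only fresh explants respond, drop the callus step. If nothing responds by ten to twelve weeks, try another genotype or more juvenile tissue before fine-tuning hormones, as elms vary considerably in their response.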